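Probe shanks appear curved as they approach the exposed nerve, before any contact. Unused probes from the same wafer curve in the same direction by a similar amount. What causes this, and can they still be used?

This is almost certainly residual film stress from fabrication. When the layers of a shank carry unequal stresses, it curls on release from the wafer. Matching curvature in unused probes argues strongly against handling damage.

They are often usable, since the bend alone rarely harms the traces. Photograph a few from the side, measure tip offset from the line of the base, and check impedances. As a rough guide, an offset of a few percent of shank length is manageable, provided it is smaller than your targeting tolerance. Larger bends encourage skidding, buckling and veering. For polymer shanks, measure again after soaking in warm saline, which can change the curl.

With mild curvature, align the tip segment with the direction of travel, nick the epineurium and advance slowly, trying it first in spare nerve. With more curvature, support the base with a guide or dissolvable PEG, or attach polymer shanks to a straight shuttle. Don't force silicon straight, because it may snap.

If test insertions still miss, use another wafer and send the fabricator your photographs. The lasting fix is a stress-balanced layer stack or a thicker shank. Ask before trying to anneal them, as heat can make the curl worse.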